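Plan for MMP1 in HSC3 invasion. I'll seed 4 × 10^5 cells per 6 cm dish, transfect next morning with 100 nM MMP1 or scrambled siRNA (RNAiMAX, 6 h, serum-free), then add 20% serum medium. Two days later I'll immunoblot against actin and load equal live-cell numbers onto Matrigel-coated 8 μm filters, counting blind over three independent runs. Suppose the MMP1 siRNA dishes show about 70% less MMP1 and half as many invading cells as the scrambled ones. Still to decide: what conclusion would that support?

The filter count responds to cells surviving, attaching, moving and passing through Matrigel, while the blot reports MMP1 protein relative to actin. The useful question is what both would show if MMP1 played no part in invasion.

Transfection itself could lower motility or alter MMP1, since lipid, serum withdrawal and 100 nM duplex all stress cells. However, the scrambled dishes receive the same treatment, so a sequence-independent effect would appear in both arms and leave their counts similar. It cannot account for 70% less protein and half the invasion relative to scrambled. Unequal growth before the assay is likewise handled by loading equal live numbers. Survival or division would then have to differ about twofold during the assay to explain the result, which is unlikely in healthy-looking cultures over roughly a day.

The remaining alternative is an effect peculiar to this sequence, such as seed-mediated repression of another motility gene. A scrambled duplex cannot reveal that, and 100 nM makes it more plausible. It would, however, have to halve invasion independently, when the intended target is demonstrably depleted and is a secreted protease with a credible role in invasion. MMP1 prefers fibrillar collagen, which Matrigel largely lacks, but it also cleaves other matrix proteins and can promote movement through PAR1. An on-target effect is therefore the likelier reading, although one sequence cannot prove it.

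The result would support the conclusion that MMP1 contributes to HSC3 invasion through Matrigel, with about 70% knockdown accompanied by a halving of invasion beyond any general effect of transfection. A second, non-overlapping siRNA or a rescue would secure that attribution. The result would not show that MMP1 is indispensable or distinguish matrix digestion from general motility, for which uncoated filters would be the next comparison.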